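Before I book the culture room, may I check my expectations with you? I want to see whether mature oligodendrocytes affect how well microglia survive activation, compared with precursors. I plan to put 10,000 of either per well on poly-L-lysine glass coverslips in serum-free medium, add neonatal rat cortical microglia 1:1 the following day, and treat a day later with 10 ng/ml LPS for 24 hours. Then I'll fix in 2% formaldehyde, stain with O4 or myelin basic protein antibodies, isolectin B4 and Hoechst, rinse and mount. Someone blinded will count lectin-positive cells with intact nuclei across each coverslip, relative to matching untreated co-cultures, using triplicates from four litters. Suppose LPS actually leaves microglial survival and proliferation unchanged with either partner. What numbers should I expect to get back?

If survival and proliferation are unchanged, the obvious expectation is equal counts with and without LPS. You only count what stays attached, though, so could LPS make living microglia let go and look like deaths? They would have to come off preferentially in the treated wells. But microglia grip coated glass firmly, and LPS at this dose generally leaves them flattened and well attached. Ordinary rinsing losses should affect treated and untreated coverslips alike and cancel in the ratio, so I wouldn't expect a false drop.

The obvious reading holds. Expect about 100% of the matching untreated count with both precursors and mature oligodendrocytes, give or take roughly 10 to 20% between litters.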